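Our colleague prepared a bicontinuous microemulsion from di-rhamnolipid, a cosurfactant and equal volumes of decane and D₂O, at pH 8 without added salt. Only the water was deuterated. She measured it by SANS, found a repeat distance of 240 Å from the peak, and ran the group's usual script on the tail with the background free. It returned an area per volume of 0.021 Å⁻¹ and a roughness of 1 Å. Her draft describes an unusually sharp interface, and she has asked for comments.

Hold back both tail values until you have shown that a Porod region exists. Salt-free, deprotonated di-rhamnolipid may have none, because a shoulder can cover the entire high-q range.

Your area already looks too large. For period d and oil fraction φ, bicontinuous geometry puts (d/2)(S/V)/[φ(1−φ)] near 6–7. Yours is 120 × 0.021/0.25, or about 10.

The script's model, Kq⁻⁴exp(−q²t²), can accommodate extra scattering by shrinking the roughness t and overstating the area, while a free background conceals some of the excess. Hydrated headgroups are the suspected source, although that is unproven. Your 1 Å therefore does not demonstrate sharpness.

Please fix the background from independent information, subtract it, refit, and inspect q⁴exp(q²t²)I against q across the full tail. Vary the background and t within sensible limits. If a hump persists, delete the roughness and drop the area or mark it as a likely overestimate. Even a level trace justifies only apparent values.

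Lead with the Teubner–Strey period and correlation length. You may add 14φ(1−φ)/d ≈ 0.015 Å⁻¹ as a model-dependent area.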